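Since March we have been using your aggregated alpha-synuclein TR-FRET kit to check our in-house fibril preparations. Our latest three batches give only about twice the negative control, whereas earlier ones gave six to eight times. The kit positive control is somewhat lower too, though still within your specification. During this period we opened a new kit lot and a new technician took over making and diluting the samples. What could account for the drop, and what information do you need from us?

The likeliest cause is a change in how the samples are prepared or diluted, with a smaller contribution from the new kit lot. Your positive control is still within specification, so the lot alone is unlikely to explain a three- to fourfold drop.

Fibrils settle and stick to plastic, and their signal depends strongly on fragmentation, so small differences in mixing or sonication matter. Resuspend the stock just before sampling, match the earlier sonication settings and volume, and dilute freshly in kit buffer using low-binding tubes. Check the dilution calculations too, since too much fibril can also lower the signal through the hook effect.

The next possibility is that the new batches contain less fibril, perhaps because the monomer, buffer or shaking changed. Check thioflavin T fluorescence, and spin an aliquot at about 100,000 g for 30 minutes to see how much protein stays soluble. If conversion is poor, remake them from fresh monomer under the original conditions. Finally, the new lot may have a higher background or respond differently to your fibrils than to our control.

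One plate should separate these causes. Have the new technician and an experienced colleague each dilute a well-stored earlier batch and a recent one over five or six fivefold steps, using both kit lots if you have any old reagent left. A difference between operators points to handling, while low signal from only the recent batch in both hands points to the fibrils. If both batches are low only with the new lot, the kit is responsible. A signal that rises on dilution indicates a hook effect.

Please send us both lot numbers, raw donor and acceptor counts for samples and controls from good and poor runs, your reader settings, and the preparation, storage and dilution steps as each person performs them. The dates of the two changes would also help. Keep the three batches meanwhile, as they may be perfectly good.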